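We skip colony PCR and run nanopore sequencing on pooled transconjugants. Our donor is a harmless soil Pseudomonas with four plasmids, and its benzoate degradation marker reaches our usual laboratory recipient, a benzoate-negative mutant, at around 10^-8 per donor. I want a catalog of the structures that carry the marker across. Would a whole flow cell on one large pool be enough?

Extra reads cannot reveal products your recipient never yielded, and with rare transfer, that strain may determine what you recover. Share the flow cell among three counterselectable, benzoate-negative recipients of different lineages, each mated with the same four donor cultures. Pool 20–30 colonies per recipient, barcode the pools separately, and keep the isolates. Reports of this effect conflict, so compare barcodes to check it. Then transform each structure into one plasmid-free host and mate again. Much higher transfer suggests a rare rearrangement followed by efficient conjugation.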